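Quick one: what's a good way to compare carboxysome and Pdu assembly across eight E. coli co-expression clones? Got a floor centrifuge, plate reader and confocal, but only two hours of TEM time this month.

I'd split each culture before lysis and run separate carboxysome and Pdu preps, since either alone can miss the other particle despite their similar sizes. Rank all eight by enzyme activity, then spend the TEM time on the best two and one poor performer.

Grow three 100 mL cultures per clone with identical induction, alongside carboxysome-only, Pdu-only and empty-vector controls. Selectivity in E. coli is uncertain, so put the controls through both preps.

- For carboxysomes, sonicate in TEMB with 10% CelLytic B. For Pdu, lyse in the standard high-salt propanediol buffer with lysozyme, nuclease and B-PER II. Use equal cell masses and clear at 12,000 g for 10 minutes. Pellet carboxysomes at 47,000 g for about 30 minutes, rotor permitting, and Pdu at 20,000 g for 20 minutes. Without an ultracentrifuge for the usual sucrose gradient, the carboxysomes will be crude.
- Run matched proportions of lysate, clearing pellet, final supernatant and particle pellet on SDS-PAGE. Shell and cargo together in the particle pellet suggest assembly, while a heavy signal in the clearing pellet suggests aggregation or incomplete lysis.
- Use the plate reader for Rubisco (NADH-coupled assay at 340 nm) and diol dehydratase (MBTH assay, keeping coenzyme B12 dark) in both preps. Rank by the fraction of each enzyme's total activity in its own prep's particle pellet, so that high expression doesn't pass for good assembly. Include no-substrate blanks, since lysates oxidise NADH.
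- Use the confocal if you have fluorescent cargo or can easily add it, ideally one colour per system. Score about 100 cells per culture blind. Several puncta suggest assembly, a single polar blob suggests aggregation or clustered carboxysomes, and diffuse signal suggests failed recruitment. Rubisco can form puncta without a shell, so treat this as supporting evidence.

For TEM, prepare negative-stain grids and spares beforehand from both preps of your three chosen clones, plus each single-system control in its own prep. That gives about 12 minutes each, plus exchanges. Shoot at one magnification and measure afterwards, looking for closed, filled particles.

Another trap is that shell proteins from the two systems can mix, and neither co-pelleting nor overlapping puncta can distinguish hybrids from separate particles. If all eight look worse than the controls, try lower or staggered induction. If pellets are too dirty to rank, resuspend them and repeat both spins.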